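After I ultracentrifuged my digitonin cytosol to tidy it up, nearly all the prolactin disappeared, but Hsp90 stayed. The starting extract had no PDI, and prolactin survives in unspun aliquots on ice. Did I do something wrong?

Probably not. Your prolactin is most likely in the pellet, because it was in something particulate all along. Hsp90 staying up shows that soluble proteins survived the spin, and the stable unspun aliquots argue against degradation.

My first bet is small transport vesicles, or secretory granules if these are pituitary cells. Vesicles can escape permeabilized cells and stay up even at 16,000 g, so their cargo looks cytosolic without having crossed a membrane. PDI largely stays in the ER, so that control would miss them. Next is prolactin that really is cytosolic but aggregated, which is more likely with overexpression, blocked translocation or proteasome inhibition. A band about 2 to 3 kDa above mature prolactin would suggest untranslocated precursor. Sticking to the tube is a distant third.

Dissolve the pellet directly in SDS sample buffer, even if you can't see one, and run equal cell equivalents of input, supernatant and pellet. If you've discarded it, spin a saved aliquot. Probe for the vesicle marker ERGIC-53 too, which should move into the pellet. If the prolactin is in neither fraction, rinse the tube wall with hot sample buffer, and use a BSA-blocked tube next time if it turns up there.

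To distinguish vesicles from aggregates, treat unspun extract without protease inhibitors with about 50 µg/ml proteinase K for 30 minutes on ice, with and without 1% Triton X-100, alongside an untreated sample. Stop with 2 to 5 mM PMSF, then add boiling sample buffer. Protection that disappears with Triton means it's inside membranes, while digestion in both suggests exposed protein. If that's ambiguous, float the material through an iodixanol gradient, where vesicles rise and aggregates stay at the bottom.

If it's vesicles, keep the ultracentrifugation, use the lowest digitonin concentration that releases Hsp90, and add a granule marker such as secretogranin II if your cells express it. If it's aggregates, analyze the pellet too, since it holds the material you're after. Either way, the unspun signal is only an upper bound on the free prolactin you extracted.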